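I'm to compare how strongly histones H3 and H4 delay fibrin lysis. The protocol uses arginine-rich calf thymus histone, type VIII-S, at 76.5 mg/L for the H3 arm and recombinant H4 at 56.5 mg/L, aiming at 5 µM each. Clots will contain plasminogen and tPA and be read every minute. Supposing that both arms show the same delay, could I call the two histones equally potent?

One of these molarities rests on the gross weight of a tissue fraction. Whatever accompanies the named substance gets booked under its name, so the estimate errs upward. Nanotube chemists face this when they measure a polyamine coating by burning it off, and probably burn some tube as well.

My extra weight would be other core histones, including the very H4 I'm comparing against. A tie might partly reflect H4 acting in both arms, and could occur even if H3 did nothing.

Indeed, what LC-MS/MS evidence there is makes H3 a minor part of VIII-S, behind H4 and the H2 variants. I could report only that 76.5 mg/L of mixed core histones matched the H4. I'll note the lot and check it by LC-MS/MS and quantitative immunoblot, because turbidity curves can't tell me what it contains. For the potency comparison, I'll replace it with recombinant H3 at 76.5 mg/L.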